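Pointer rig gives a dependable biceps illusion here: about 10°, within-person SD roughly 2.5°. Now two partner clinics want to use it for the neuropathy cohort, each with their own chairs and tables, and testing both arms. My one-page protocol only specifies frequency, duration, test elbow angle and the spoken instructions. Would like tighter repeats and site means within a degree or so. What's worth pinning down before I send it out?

I'd pin down muscle history first, since the last contraction or movement can shift felt elbow angle by several degrees. Before each trial, specify a two-second, roughly half-effort biceps contraction at the test angle, then five seconds of relaxation.

I'd also add these:

- Define posture by the body, including shoulder angle, forearm slope and rotation. Send identical arm supports and screens so the furniture matters less.
- Keep the other arm supported, relaxed, unvibrated and in the same position at every site, ideally rotated outward about 90° to limit its influence. With the forearms parallel, its signals feed into the judgement even with a pointer, and vibrating both biceps can take 2 to 3° off the illusion.
- Supply the same vibrator model, and specify tendon site, contact force and amplitude under load.
- Take a baseline before each trial, and fix the pointer's starting positions and when it's read.
- Alternate arms, counterbalance the first side and rest at least a minute, longer if the baseline hasn't recovered. Six trials per arm gives a standard error of about 1°.
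- Check each pointer against known angles on both sides, with extension positive, as mirroring the rig can reverse the sign.
- Record absent illusions rather than repeating or dropping them, since they may reflect the neuropathy.

Send a short video and watch each operator's first session. To check agreement, test the same 12 to 15 healthy people at all three sites in varied order, which should estimate site differences to roughly a degree. If travel is impractical, recruit local controls and include site in the analysis.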